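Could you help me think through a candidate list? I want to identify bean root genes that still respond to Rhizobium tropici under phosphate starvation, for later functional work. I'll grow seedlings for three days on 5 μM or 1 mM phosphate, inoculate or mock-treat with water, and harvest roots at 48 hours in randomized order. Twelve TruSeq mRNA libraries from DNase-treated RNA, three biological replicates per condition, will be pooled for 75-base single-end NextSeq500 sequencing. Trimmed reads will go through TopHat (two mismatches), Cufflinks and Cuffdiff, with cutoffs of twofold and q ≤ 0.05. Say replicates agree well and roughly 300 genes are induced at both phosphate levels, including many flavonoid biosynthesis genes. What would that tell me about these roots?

If I imagine these candidates failing in fresh roots despite agreeing replicates, I need a bias that follows inoculation consistently. Could library preparation or mapping supply it? Transcript length, GC content and mismatches to the reference affect a given gene similarly in inoculated and mock roots, so they largely cancel. Pooling removes run differences, and poly(A) selection excludes most bacterial RNA. Short reads could confuse close paralogs, such as the chalcone synthases, but that would misassign a real induction. I can't see these effects creating hundreds of twofold changes concentrated in a coherent pathway.

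I also wonder how starved the roots are, since bean cotyledons hold substantial phosphorus. Five days on 5 μM by harvest could well trigger a starvation response, though I wouldn't assume severe depletion. The two mock groups already test this through SPX genes, phosphate transporters and acid phosphatases.

Finally, flavonoids serve both symbiosis and defence, so a water control can't establish specificity for rhizobia. That limits the functional label I'd attach, but the genes still respond to inoculation.

I would read the result as real: roots on low phosphate still perceive the inoculum and retain part of their transcriptional response, including induction of flavonoid biosynthesis, consistent with early symbiotic signalling. It wouldn't show that the response is equally strong or that nodulation will be normal. The roughly 300 genes are a sound candidate list, and I'd expect most strongly induced ones to confirm by RT-qPCR. I'd prioritize those with similar fold changes at both phosphate levels, using paralog-specific primers.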